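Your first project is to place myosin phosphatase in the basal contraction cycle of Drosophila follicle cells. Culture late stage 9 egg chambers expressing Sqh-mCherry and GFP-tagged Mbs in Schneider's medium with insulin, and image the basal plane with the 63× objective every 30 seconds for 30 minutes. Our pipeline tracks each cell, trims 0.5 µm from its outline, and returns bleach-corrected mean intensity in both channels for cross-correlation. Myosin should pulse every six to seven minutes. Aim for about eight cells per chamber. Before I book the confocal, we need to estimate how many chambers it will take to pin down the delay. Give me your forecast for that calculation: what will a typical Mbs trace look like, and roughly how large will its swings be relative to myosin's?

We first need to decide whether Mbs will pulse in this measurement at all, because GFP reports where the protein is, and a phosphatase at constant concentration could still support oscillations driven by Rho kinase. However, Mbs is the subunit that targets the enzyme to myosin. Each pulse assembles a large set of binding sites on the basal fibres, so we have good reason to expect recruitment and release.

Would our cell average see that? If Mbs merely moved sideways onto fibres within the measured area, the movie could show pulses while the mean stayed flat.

We can see how exposed we are from the size of the mask. For a cell roughly 10 µm across, trimming 0.5 µm all round keeps about 80% of its area. We would be averaging the patch together with most of the surface that could supply it, so sideways movement would largely cancel. Protein arriving from deeper in the cell would still register.

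Geometry cannot tell us which supply dominates. That had to be measured in this tissue, where the limited evidence so far indicates that Mbs shifts towards the myosin patch while its basal total stays almost constant. Locally it pulses with myosin's period and trails by roughly a minute.

I would therefore expect our pipeline to return an almost flat Mbs trace, with little swing beside myosin's and an unreliable correlation peak. Let's change the measurement to a small region within the medial myosin patch, placed using Sqh alone and kept fixed relative to the tracked cell. We can start with three chambers of eight cells, checking that the surroundings dim as the patch brightens. We then calculate the full booking from the local delays, treating chambers as the independent replicates.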